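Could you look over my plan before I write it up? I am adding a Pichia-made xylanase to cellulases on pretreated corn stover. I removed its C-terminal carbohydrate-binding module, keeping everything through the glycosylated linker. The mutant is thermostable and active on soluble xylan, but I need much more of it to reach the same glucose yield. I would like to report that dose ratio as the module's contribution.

Make one more construct first. An exposed glycosylated linker can handicap even a stable, active enzyme on biomass, so your ratio could be severalfold too high.

1. Express the catalytic domain alone in Pichia. Leave a few residues after its last helix, as trimming closer risks instability, and check its melting temperature.
2. Titrate all three proteins on stover and find each molar dose D for equal glucose release.
3. Report D(domain)/D(full-length) as the benefit of module and linker together.
4. Check whether D(mutant)/D(domain) exceeds one, because the evidence is mixed and your linker may be harmless.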